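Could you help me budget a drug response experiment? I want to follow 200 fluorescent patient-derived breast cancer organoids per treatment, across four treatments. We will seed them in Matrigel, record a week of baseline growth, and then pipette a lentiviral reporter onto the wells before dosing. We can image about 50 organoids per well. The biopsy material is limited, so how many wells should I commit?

Your vector arrives after the Matrigel has set, so almost nothing would light up. Seed shallowly in a cold 1:1 mixture of Matrigel and packed 0.5 wt% alginate microgels instead. This largely removes the barrier, which you could not predict from pure Matrigel or bulk alginate pore sizes. With a provisional positive fraction of 0.8, you need 200/(50 × 0.8), or five wells per treatment, making twenty overall. The evidence is narrow, so measure that fraction with your reporter before committing the biopsy. It counts organoids, and some cells within them may remain unlabeled.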